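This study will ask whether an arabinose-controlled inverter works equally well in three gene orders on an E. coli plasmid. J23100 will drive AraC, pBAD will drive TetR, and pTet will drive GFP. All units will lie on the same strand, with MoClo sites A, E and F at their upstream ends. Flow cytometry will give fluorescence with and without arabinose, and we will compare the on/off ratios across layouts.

Before any layout is assembled, all three promoters will receive their own 36-base upstream spacers, selected by screening random libraries. Reordering the units changes the four-base scar ahead of each promoter, which can alter expression more than tenfold. J23100 is particularly weak behind E, and pBAD behind F. Simply shuffling bare parts would therefore mix changes in promoter strength into our comparison. Although pTet is nearly indifferent to these scars, insulating it also improves circuit performance. We will not substitute spacers designed to be neutral, since those can agree in single reporters and still give an unreliable circuit.

1. We will fix targets using fluorescent reporters. J23100 must match its level in a working reference construct, and each regulated promoter must reach at least tenfold induction.
2. We will screen J23100 behind E, pBAD behind F and pTet behind A. Using a promoter's weakest scar is workable, although it has no demonstrated advantage.
3. We will insert the random bases between scar and promoter by inverse PCR and blunt ligation. Each of the two phosphorylated primers will carry 18 degenerate bases at its 5' end.
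4. We will measure about two 96-well plates of clones per promoter by flow cytometry. The pBAD and pTet clones will be read with and without inducer, with their regulators present.
5. We will retest and sequence the matches, then move each spacer and promoter as a single part. Whether every match insulates equally well is unsettled, so passing the screen will not replace testing the circuit.
6. We will assemble all three layouts and measure them in triplicate, with and without arabinose, alongside a nonfluorescent blank.

For each layout, we will divide blank-subtracted fluorescence without arabinose by that with arabinose. Ratios should typically fall within twofold of their average. We will accept layouts that invert and meet that criterion, and rescreen spacers for any that fail.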